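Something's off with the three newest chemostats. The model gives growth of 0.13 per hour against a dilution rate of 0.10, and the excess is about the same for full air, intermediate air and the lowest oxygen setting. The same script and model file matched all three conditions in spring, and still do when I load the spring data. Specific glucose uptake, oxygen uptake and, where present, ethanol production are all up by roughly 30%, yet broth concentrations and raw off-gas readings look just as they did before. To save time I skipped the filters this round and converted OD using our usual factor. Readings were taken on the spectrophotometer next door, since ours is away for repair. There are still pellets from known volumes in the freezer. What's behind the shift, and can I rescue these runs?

The borrowed spectrophotometer is almost certainly the cause, and the runs should be recoverable. OD measures scattered light and depends on the instrument's optics, so your usual factor doesn't transfer. If theirs reads about 23% lower, you underestimate biomass by that much, every specific rate rises by 30%, and the model turns the extra uptake into growth of 0.13. That also explains why aeration makes no difference and the raw measurements look normal.

I'd rescue them this way:

1. Check the size of the error today. Compare the new ODs with spring's at matching conditions. With the same feed, they should be about 0.77 times the old values.

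2. Get dry weights from the pellets, keeping a spare from each reactor. Transfer them completely into predried, weighed pans, dry at about 105 °C to constant weight, and cool in a desiccator. Aim for at least 10 to 20 mg dry mass, pooling within a steady state if needed. Thawed cells leak, so dry the thaw liquid too and avoid washing. If they were frozen unwashed, allow for a little trapped medium.

3. Calibrate the borrowed instrument as a cross-check. Use fresh culture of the same strain, ideally from a chemostat, with triplicate filter dry weights and a dilution series. Include the OD range you originally read, since readings above the linear range also underestimate biomass.

4. Recalculate each specific rate by multiplying it by the OD-based biomass divided by the measured biomass, then rerun the unchanged script. Growth should return to about 0.10, and carbon recovery should improve.

If the pellets are too small to weigh, apply the new calibration to your recorded ODs. Avoid simply dividing by 1.3, because that would use the model's answer to correct its own inputs. In the unlikely event that the weights confirm the low biomass, measure the actual feed rates and working volumes.

When your own spectrophotometer returns, recalibrate it too, as the repair may change its factor.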